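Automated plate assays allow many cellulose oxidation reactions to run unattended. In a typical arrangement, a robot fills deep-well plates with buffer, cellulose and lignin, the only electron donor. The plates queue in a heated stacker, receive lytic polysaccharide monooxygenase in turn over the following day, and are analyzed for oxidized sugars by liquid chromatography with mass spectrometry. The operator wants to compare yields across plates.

Program the robot to add buffer, cellulose and enzyme to dry lignin in one visit per plate. Otherwise, queue position may affect yield, because a day's warm standing can diminish oxidation even in sealed wells. Omit prewashing too, as soluble phenolics apparently transfer the electrons and soaked, rinsed solids do very little.

This effect is thinly documented and inconsistent across laboratories. Check replicate queued and immediately started wells at equal reaction times, and permit queuing only when their blank-subtracted signal ratio, queued over immediate, is about one or higher.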